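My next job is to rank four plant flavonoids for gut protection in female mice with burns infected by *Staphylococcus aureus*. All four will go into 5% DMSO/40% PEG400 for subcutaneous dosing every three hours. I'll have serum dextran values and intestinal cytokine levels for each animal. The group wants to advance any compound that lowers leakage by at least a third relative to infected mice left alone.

A quick pass through this plan could declare four winners when none is active. In male burned mice carrying *Pseudomonas aeruginosa*, this solvent mixture, injected repeatedly, takes away something like half the gut leak and eases inflammation too. That would clear our threshold. I don't know that it carries over to females with staphylococcal infection, so I have to allow for it and find out.

I'll redefine a hit as a one-third reduction relative to blank vehicle, holding volume, injection site and timing constant across all five arms.

Beforehand, I need a flavonoid-free trial run in infected animals, with blank vehicle, the same doses of saline, and no injections. It must be big enough to expose a shift that would affect our choices. Solvent activity and simple rehydration are both possible explanations, and reformulating four compounds would be wasted effort if fluid is responsible.

Negligible differences, or equal help from both liquids, will mean I stay with this mixture. A substantial advantage over saline will mean I test a cyclodextrin for solubility and put it through the same run before screening.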